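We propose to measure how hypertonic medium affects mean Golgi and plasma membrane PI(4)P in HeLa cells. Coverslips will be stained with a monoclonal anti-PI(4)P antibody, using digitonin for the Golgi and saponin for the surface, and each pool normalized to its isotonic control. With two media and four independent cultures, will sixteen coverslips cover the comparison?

The count is doubled by preparing each compartment separately, so I checked whether that requirement belongs to the chosen detector. A workaround can become wasteful when it is carried over to a tool without the original limitation. That happens with recombinant SNAP-P4C, which labels surface, Golgi and endosomal PI(4)P together in cold 0.5% saponin after warm paraformaldehyde and glutaraldehyde fixation. Dividing those samples discards within-cell comparisons for nothing.

No such transfer occurs here. The applicants are using an antibody, the very reagent that largely misses one pool in each detergent, so both preparations are needed. Two media, two detergents and four cultures make sixteen coverslips. Proceed as written, processing each treated coverslip beside its control and counting the culture as the replicate.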